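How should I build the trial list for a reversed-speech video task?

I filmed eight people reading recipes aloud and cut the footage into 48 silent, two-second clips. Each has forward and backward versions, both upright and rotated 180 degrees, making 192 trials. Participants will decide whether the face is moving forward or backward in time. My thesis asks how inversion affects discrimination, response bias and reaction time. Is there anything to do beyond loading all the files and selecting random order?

Yes. Randomize playback direction, but keep orientation constant within a block.

Your participants are effectively judging whether a clip looks normal, and inversion gives them a conspicuous second reason to think it does not. When orientations are mixed, upright may become associated with "forward" and inverted with "backward". The repeated flipping may also be distracting and slow inverted trials most. Random order can therefore create differences in two of your three outcomes. With blocking, expect those differences to shrink or become undetectable while the upright advantage in sensitivity remains.

1. Make one block of 96 upright trials and another of 96 inverted trials, separated by a rest.
2. Give half your participants the upright block first and half the inverted block first, so that practice and fatigue are balanced.
3. Shuffle 48 forward and 48 backward trials within each block, using identical footage in both.
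4. Mark the clips containing blinks. Blinks make direction easier to detect, and clips without them attract more "forward" answers even in blocks.
5. Enable the response keys only once the clip finishes, so viewing time is equal.
6. For every participant and orientation, calculate H, the proportion of forward clips called "forward", and F, the proportion of backward clips called "forward". Then d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal.
7. Compare orientations on d′, c and log reaction time, and see whether the effects depend on which block came first.
8. Test each c against zero too. Negative values indicate a "forward" bias, which can persist in both blocks.

The evidence for this is modest, so the explanations remain hypotheses and small differences may survive. You can test the design's influence by randomly allocating people to mixed or blocked versions, each with 192 trials, and examining the design-by-orientation interaction.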